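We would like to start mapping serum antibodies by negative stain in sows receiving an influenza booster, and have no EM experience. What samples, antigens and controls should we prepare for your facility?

The main things to prepare are paired sera from each sow and purified HA trimers matching the vaccine and, ideally, earlier exposures. We would bind Fab fragments from the serum to HA and image the complexes to see which regions are targeted. I'd begin with a pilot of three or four strong responders, chosen by ELISA or hemagglutination inhibition.

- Collect serum just before the booster and three to four weeks afterward, adding day 7 if early recall matters. Aim for 3 to 5 mL per bleed, frozen in 1 mL aliquots at -80 °C, and keep animals separate.
- Supply about 0.5 to 1 mg of each HA for the pilot, at around 1 mg/mL in PBS or TBS without glycerol or carrier protein. It should be a soluble ectodomain with a trimerization domain, ideally with a gel and size-exclusion trace. Many commercial HAs are monomeric or head-only, so check with us before buying. The vaccine itself generally isn't suitable.
- If the sows have met different strains through infection or earlier vaccines, include one or two of those HAs. A booster can recall antibodies whose Fabs fall off the vaccine HA during purification but stay on the older one. How often this matters in pigs is uncertain, so we'd pilot both bleeds on each HA separately and keep those that add boosted sites.
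- Include influenza-negative pig serum and, if available, a known positive serum or monoclonal antibody. We would also image HA alone. The pre-booster bleed is your baseline, but won't be negative in previously exposed sows.
- Send the vaccine strains, vaccination and infection histories, titers and farrowing dates. Sows move a lot of IgG into colostrum, so serum levels fall around farrowing and can mask a boost.

Let's agree beforehand who will make the Fab. It involves protein A or G purification and papain digestion, with a small trial first because pig IgG subclasses can behave differently. Each complex typically needs 0.5 to 1 mg of Fab and 10 to 20 µg of HA. Please also check biosafety and shipping requirements with us before sending sera.

Expect maps at roughly 20 Å, enough to distinguish head, side and stem binding, though rare or weak antibodies may be missed. You could add neuraminidase later, or bank colostrum now if piglet protection is your real question.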